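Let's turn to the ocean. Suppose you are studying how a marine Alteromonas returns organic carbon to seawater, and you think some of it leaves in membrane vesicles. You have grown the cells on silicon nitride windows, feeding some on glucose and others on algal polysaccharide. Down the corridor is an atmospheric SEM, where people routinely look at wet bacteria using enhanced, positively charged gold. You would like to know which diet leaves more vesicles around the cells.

Most of you would borrow the gold protocol, and you would see lovely cells. Yet vesicles could lie beside them almost unseen, probably because such a tiny surface collects so little metal. Both diets might then score near zero. What changes the picture is staining the lipid afterward. Osmium binds the membrane, thiocarbohydrazide provides a bridge to more osmium, and uranium and lead add further contrast. We call this modified NCMIR staining.

Here is how you spend your two days. These reagents are toxic, so use the hood, and stay at room temperature unless I say otherwise. Fix for half an hour with 1% paraformaldehyde plus 3.5% glutaraldehyde in 0.1 M phosphate at pH 7.4, and rinse. From here on, follow every labeling, enhancing or staining treatment with distilled water, about three washes of three minutes.

Give the cells twenty minutes in 6 µM positively charged 1.4 nm Nanogold, then ten minutes of enhancement. Wash into 0.15 M cacodylate containing 2 mM calcium chloride, pH 7.4.

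Now comes the part your count depends on. In that same buffer, apply 2% osmium tetroxide with 1.5% potassium ferricyanide for twenty minutes. Next comes filtered 1% thiocarbohydrazide for twenty, and then 2% aqueous osmium tetroxide for thirty. The dishes spend the night at 4 °C in 2% aqueous uranyl acetate. In the morning, they get two minutes of 0.4% lead citrate. Image under roughly 10 mg/mL glucose, which mops up radicals, at 30 kV and up to about 20,000×.

Will it work for your organism? The support is qualitative and from a single species, so test purified vesicles with and without the counterstain. Stain some medium alone to learn what precipitates look like, and verify budding by negative-stain TEM. Report vesicles per cell and per 100 µm². And remember that you see only two or three micrometers beyond the film. For a carbon budget, you must measure the supernatant too.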